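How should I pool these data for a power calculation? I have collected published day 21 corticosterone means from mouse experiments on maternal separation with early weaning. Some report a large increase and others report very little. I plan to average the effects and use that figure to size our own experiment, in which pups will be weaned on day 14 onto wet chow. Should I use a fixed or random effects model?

Sort the papers by weaning diet before averaging anything. Incomplete recovery gel alone can raise corticosterone, perhaps through malnutrition, whereas wet chow generally leaves it near control levels. Either pooled estimate could promise an effect your pups will never show, even after discounting. Evidence on diet is narrow, so pilot several chow-fed separated litters against normally reared ones. You then need about 16 × (SD/difference)² litters per group for 80% power, using the standard deviation of litter means. If the difference is near zero, consider behavior or stress reactivity instead.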